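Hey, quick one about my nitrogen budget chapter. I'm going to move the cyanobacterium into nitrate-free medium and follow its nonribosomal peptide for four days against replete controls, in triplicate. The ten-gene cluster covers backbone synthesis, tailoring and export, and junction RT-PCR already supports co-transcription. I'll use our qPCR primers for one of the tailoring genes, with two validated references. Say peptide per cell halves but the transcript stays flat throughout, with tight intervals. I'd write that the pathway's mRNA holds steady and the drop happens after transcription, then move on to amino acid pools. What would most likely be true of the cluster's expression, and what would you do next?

With tight intervals and two validated references, I'd believe that your amplicon is flat relative to those references. Nitrogen starvation can lower total RNA per cell, so that isn't quite the same as constant copies per cell, but the larger leap is from one tailoring gene to all ten.

Does junction RT-PCR justify that leap? It shows that some RNA molecules span neighbouring genes. It doesn't show that most do, or that the same transcripts dominate after nitrate is removed. A little readthrough is enough for a positive junction. Long cyanobacterial clusters can contain internal promoters, and processed segments can decay at different rates. Your replete and starved cultures could therefore have the same amount of tailoring message drawn from different transcripts, with an internal promoter or a stable fragment masking a fall in the synthetase messages.

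Substrate shortage is certainly plausible in starving cells, but nitrogen withdrawal also reshapes transcription extensively through NtcA. A halving of peptide per cell fits either explanation. Amino acid pools wouldn't separate them, because those are likely to shift whether or not the backbone genes are turned down.

My expectation, held with moderate confidence, is that the cluster responds unevenly, with backbone transcripts possibly falling while your tailoring gene holds steady. For now I'd write only that this gene's relative abundance was unchanged. Next, run the existing cDNA with primers for the backbone synthetases, including the first gene of the transcription unit, and the exporter. If those are flat too, you have much better grounds for moving on to amino acid pools.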